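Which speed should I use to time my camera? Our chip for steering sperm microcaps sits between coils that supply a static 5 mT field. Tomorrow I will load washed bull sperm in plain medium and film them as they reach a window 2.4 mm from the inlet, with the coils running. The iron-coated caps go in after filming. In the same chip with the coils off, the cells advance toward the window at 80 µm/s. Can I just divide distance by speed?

Yes. The typical arrival time is 2,400 µm divided by 80 µm/s, or 30 seconds.

A speed taken with the coils off becomes misleading when a sperm's head is lodged in a magnetic cap. A static field of 5–10 mT can then make it swim about 1.6–1.7 times faster at the same beat frequency. The likely reason is that the field, acting on the cap, restrains the head's side-to-side rotation and so changes the flagellar waveform. For those swimmers, the tail's response to how the head is held can matter as much as drag.

Your caps go in after filming. The cells you are timing therefore carry nothing through which this field could hold their heads, and your measured speed applies without correction.

You already have the right quantity, which is progress toward the window. Keep the medium and temperature the same as when you measured it. Start recording as you load, since the fastest cells will arrive ahead of the rest, and continue well past 30 seconds to catch the slower ones.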